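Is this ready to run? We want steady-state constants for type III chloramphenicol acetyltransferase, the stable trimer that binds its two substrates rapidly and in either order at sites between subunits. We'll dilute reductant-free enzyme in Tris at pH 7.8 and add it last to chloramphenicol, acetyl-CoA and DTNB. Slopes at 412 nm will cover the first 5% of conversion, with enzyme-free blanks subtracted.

Substrate depletion is the first thing most people would query, and your 5% window settles that.

The enzyme does go straight from plain buffer into a timed reaction. That matters when a substrate also converts the protein into a more active state, and does so too slowly for the measurement. Something of the kind probably happens with the polyamine acetyltransferase SpeG, whose substrate also occupies an allosteric site. It can look far less efficient unless it is diluted and pre-incubated with polyamine, then started with acetyl-CoA.

Your enzyme's intersubunit sites, however, are simply its active sites. The trimer is already assembled, and rapid binding in either order means that steady state arrives before your first reading, whichever component goes in last. Run it as written: dilute in buffer, start with enzyme, and fit the blank-corrected initial rates as usual.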